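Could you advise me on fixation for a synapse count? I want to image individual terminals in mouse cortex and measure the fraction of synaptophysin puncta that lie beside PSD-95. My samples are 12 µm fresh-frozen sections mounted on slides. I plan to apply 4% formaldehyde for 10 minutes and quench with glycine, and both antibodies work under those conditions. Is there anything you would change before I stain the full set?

Go ahead with formaldehyde. It causes trouble when synaptosomes are fixed in suspension, where free particles can collide and become joined into false synapses. Your terminals are held in place within tissue sections, so they cannot clump that way, and you have no reason to change fixative.

Fix and quench as you planned, rinse in PBS, then permeabilize, block and stain. Include single-label and no-primary controls to check bleed-through and background. Image every slide with the same settings, and use one distance criterion throughout to decide which puncta count as paired.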